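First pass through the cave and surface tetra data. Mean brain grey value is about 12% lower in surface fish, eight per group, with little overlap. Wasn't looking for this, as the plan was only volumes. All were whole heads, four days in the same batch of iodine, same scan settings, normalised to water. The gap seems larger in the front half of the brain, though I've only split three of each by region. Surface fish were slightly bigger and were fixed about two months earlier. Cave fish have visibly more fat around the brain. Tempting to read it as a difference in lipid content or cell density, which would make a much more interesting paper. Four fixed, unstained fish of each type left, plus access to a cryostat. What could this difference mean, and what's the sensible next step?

I'd suspect the eyes, particularly the lenses, before lipid or cell density. Surface fish have large lenses that take up a lot of iodine, and cave fish largely lack them. Stained lenses harden the beam, which can lower grey values between them, and the eyes may also compete with the brain for stain. Both would give a larger gap at the front, and normalising to water corrects neither. Whether they explain the whole 12% needs checking.

Next comes slower penetration into bigger heads, followed by the two extra months of storage, which can alter uptake, especially if ethanol extracted lipid. Biology remains possible, but fat around the brain says little about lipid within it.

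I'd work in this order:

1. Split all sixteen existing scans by region. Shading that lines up with the lenses and fades in the hindbrain implicates them, while a dim core that worsens with head size suggests penetration. A similar gap in neck muscle points to storage or overall staining.

2. Scan two stained surface heads, remove both lenses and rescan immediately, with a cave head scanned twice as a control. Make a small incision at the corneal margin, cut the lens's ligament and muscle, and lift it out, leaving the eye cup so the optic nerve and brain are undisturbed. If brain values jump, you have a scan artefact, and have found it without spending any spare fish.

3. If a gap remains, dissect out two spare brains of each type, stain them together in excess iodine until values plateau, and scan them identically. If it disappears, it came from stain access or the surrounding tissue.

4. If it survives, cryoprotect the last two of each in 30% sucrose and section at matched levels, using DAPI for nuclear counts and Nile red or FluoroMyelin for lipid or myelin. Keep them out of ethanol. Treat this as a pilot, since a paper would need new fish, matched for size and fixed together, with any lenses removed before staining.

Your volume study should still stand if the boundaries are equally traceable, though you should report the fixation difference because it can affect shrinkage. Avoid one shared grey threshold for segmentation, which could make the dimmer surface brains look smaller.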